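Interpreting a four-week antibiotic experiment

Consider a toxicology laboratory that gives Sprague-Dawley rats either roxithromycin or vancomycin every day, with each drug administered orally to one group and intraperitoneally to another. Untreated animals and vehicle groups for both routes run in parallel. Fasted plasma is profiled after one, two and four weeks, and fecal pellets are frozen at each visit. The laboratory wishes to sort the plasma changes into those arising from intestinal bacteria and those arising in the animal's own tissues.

An injected group cannot be assumed to show tissue effects alone. Roxithromycin is known to enter the gut after injection. Even vancomycin, which leaves mainly in urine, can produce a plasma pattern resembling oral treatment. Each marker therefore needs its own reading.

| Marker | Expected response | Interpretation |
|---|---|---|
| Secondary bile acids | They fall by both routes, usually less after injection. | Repeated falls suggest bacterial involvement. |
| Hippuric acid | It falls by both routes. | Host conjugation and kidney injury must be considered. |
| Taurine-conjugated primary bile acids | They rise with oral dosing and injected roxithromycin. | A rise suggests gut exposure, but its absence does not exclude it. |

These expectations rest on limited evidence in male rats, so assay the pellets from every arm for drug and community composition.

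Express plasma values as log10 ratios to the concurrent untreated median. Fit a mixed model with fixed treatment and day effects and a random animal effect, and compare each arm with its vehicle. Apply Ward clustering to the t-values of responsive metabolites. An injected arm that joins the oral arms and repeatedly shows decreases in several secondary bile acids must not be subtracted as a baseline, because doing so could understate the bacterial contribution.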